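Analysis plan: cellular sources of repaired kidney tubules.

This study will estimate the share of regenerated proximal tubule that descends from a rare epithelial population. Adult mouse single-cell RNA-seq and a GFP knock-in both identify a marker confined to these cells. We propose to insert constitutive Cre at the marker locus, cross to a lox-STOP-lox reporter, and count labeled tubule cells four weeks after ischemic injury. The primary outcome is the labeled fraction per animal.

The labeled fraction will count as evidence of adult ancestry only if earlier recombination is excluded. GFP reflects recent transcription, whereas Cre records activity in any ancestor. Tnfrsf17 (BCMA) illustrates the risk: it is specific to antibody-secreting cells in adults, yet is transiently transcribed at the 4- to 8-cell stages, and its constitutive Cre marks the whole mouse.

Before construction, we will tabulate marker expression in oocytes, zygotes, each cleavage stage, morulae, blastocysts, and implanting and early post-implantation embryos. Stages will not be pooled, and a negative blastocyst will not clear the locus.

Early transcripts will prompt a switch to CreERT2, induced in adults before injury, with uninduced controls. This rule is precautionary, since no expression threshold for recombination is established.

Whichever driver is built, we will examine blood, liver and uninjured kidney in the first litter against Cre-negative reporter littermates. Broad labeling confined to carriers will suggest embryonic activity, while labeled noncarriers will suggest parental germline recombination or maternal carryover. Either finding will suspend the primary analysis.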